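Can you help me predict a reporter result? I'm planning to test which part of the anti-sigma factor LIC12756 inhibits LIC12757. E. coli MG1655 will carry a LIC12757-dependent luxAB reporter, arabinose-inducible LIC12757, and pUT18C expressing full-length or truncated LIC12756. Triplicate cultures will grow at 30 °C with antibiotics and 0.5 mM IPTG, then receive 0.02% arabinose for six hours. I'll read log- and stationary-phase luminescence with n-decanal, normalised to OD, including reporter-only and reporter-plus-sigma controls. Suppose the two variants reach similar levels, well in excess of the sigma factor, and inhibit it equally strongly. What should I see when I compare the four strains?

Let's suppose we got a misleading answer while both controls behaved perfectly. Neither control expresses a pUT18C fusion, so the step they cannot see is what that expression does to the cell. A high-copy plasmid could slow growth or reduce the flavin supply that luciferase needs, and the full-length protein might cost more than the fragment. To imitate strong inhibition, though, that burden would have to remove most of the light per cell. In cultures growing comparably, a modest shift is much likelier. An empty-vector strain would measure the shared plasmid cost.

We could also be misled by comparing growth phases. LuxAB output can fall in stationary phase as reducing power declines, and MG1655 consumes arabinose, so induction may fade. These effects could narrow our signal window, but they should act similarly across the strains. They would hide inhibition only if the sigma control fell almost to background, which we would see. We should compare strains within each phase, with the same delay after adding decanal.

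With both variants in excess and equally inhibitory, we should see low light from the reporter-only strain, high light from reporter plus sigma, and similarly reduced light from the full-length and truncated strains. If inhibition is strong, both will approach the reporter-only baseline. That ordering should hold in both phases, probably most clearly in log phase. We would conclude that the retained region is sufficient to inhibit LIC12757 in this host, although equal repression at excess levels would not establish equal affinity.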